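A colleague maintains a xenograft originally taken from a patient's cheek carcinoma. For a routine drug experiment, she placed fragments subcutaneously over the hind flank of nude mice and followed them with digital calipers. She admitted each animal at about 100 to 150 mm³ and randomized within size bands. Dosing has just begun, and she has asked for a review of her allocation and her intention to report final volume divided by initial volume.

The grafts are growing on the flank, although the tissue originally came from a cheek. The implantation site determines what the calipers touch, and here they span a raised lump covered only by thin, mobile skin. Her approach is appropriate.

The verdict would differ for grafts within the mouse's cheek. Small tumors there are buried in muscle, which gets counted in the measurement. A reading around 100 mm³ can then represent hardly any tumor, however carefully it is repeated. She would have needed imaged baselines, or allocation on a fixed day with no ratios. Her grafts have no such muscle around them, so there is no reason to redo the allocation or book a scanner.

She should finish the experiment in the standard way.

1. She should retain the existing groups and tabulate their starting volumes, showing the spread as well as the mean.
2. Two or three times a week, someone unaware of treatment should measure the longest diameter and the width at right angles to it. That person should use light pressure and have no view of earlier entries.
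3. She should convert every measurement with length × width²/2, keeping the same instrument and technique throughout.
4. She should record body weight and ulceration, apply the approved humane limits, and account for every animal removed early.
5. On the prespecified day, she should divide each volume by its own baseline and compare the logarithms of those ratios between arms. The report should give a confidence interval and show individual curves of absolute volume.

Flank volumes are still approximations, since the formula assumes a shape and skin adds a little width. If she wants to know her repeatability, a second person can independently remeasure a few animals. That is ordinary quality control, and her planned analysis can proceed.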